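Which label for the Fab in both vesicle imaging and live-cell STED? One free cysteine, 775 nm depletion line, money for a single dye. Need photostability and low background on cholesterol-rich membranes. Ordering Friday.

Order abberior STAR RED maleimide. It is photostable, depletes efficiently at 775 nm and sticks relatively little to membranes. Excite it at about 640 nm. I am assuming your epitope is extracellular.

STAR 635P is a good substitute if delivery is slow. Avoid ATTO 647N, whose hydrophobicity causes membrane background.

Label with a three- to fivefold dye excess at pH 7.0 to 7.2 for two hours at room temperature in thiol-free buffer. If the cysteine is capped, reduce gently and desalt first, as the Fab's interchain disulfide also opens easily. Remove free dye by gel filtration, aim for one dye per Fab, and check background on antigen-free vesicles.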